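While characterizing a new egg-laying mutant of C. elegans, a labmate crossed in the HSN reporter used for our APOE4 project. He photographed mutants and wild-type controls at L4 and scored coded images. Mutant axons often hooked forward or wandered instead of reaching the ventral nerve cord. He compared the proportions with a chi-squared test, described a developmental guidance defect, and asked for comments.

His interpretation is reasonable. Hooked HSN axons are wrongly blamed on guidance when they grow out normally and change shape during adulthood, as happens in APOE4 worms. Adult images alone cannot distinguish those histories. However, he imaged L4 larvae, so the wrong routes were present before adult aging or internal hatching could have distorted them. He can keep both the comparison and the developmental description, then proceed with the usual mapping and transgenic rescue to identify the gene responsible.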